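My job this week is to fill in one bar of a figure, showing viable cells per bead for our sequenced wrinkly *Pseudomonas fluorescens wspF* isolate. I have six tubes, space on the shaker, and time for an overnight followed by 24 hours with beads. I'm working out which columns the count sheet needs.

Shaken cultures of a wrinkly *wspF* clone can finish this assay giving roughly a third smooth colonies. That's a bench finding from a single clone, with purity at the outset unknown, but it means I can't equate a bead's total with the mutant. I'll dilute and plate each overnight as I inoculate, then plate what I vortex off each bead, scoring smooth and wrinkly colonies both times. My sheet gets wrinkly and total colony-forming units for each stage, and the figure gets two bars, one wrinkly and one total.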